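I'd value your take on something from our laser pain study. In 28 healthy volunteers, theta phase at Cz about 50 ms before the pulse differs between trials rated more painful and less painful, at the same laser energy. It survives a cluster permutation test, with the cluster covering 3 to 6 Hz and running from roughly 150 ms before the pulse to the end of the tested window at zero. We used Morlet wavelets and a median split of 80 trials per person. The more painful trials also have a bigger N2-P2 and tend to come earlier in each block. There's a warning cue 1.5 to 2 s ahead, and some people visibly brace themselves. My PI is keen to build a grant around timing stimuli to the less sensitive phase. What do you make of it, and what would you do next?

My best bet is that the laser response is leaking backwards into your phase estimate. A five-cycle Morlet at 4 Hz has a temporal standard deviation of about 200 ms, so an estimate at minus 50 ms includes the N2-P2. That response is rich in theta and larger on painful trials, and a cluster running up to zero fits this well. I wouldn't build the grant on it yet.

I'd work through three explanations in order:

1. Test leakage by cutting the raw data at pulse onset, before any filtering, and estimating phase from the preceding 500 to 750 ms with a tapered Fourier transform or autoregressive forecast. Also add each trial's post-pulse waveform to unrelated stimulus-free EEG, keep its rating and rerun the original pipeline. If the cluster appears there and vanishes in the truncated data, you have your answer.

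2. Anticipation could drive both phase and pain, since the cue evokes a slow negativity at Cz and bracing adds movement. Inspect cue-locked averages, and include cue delay, prestimulus slope and muscle activity as covariates.

3. Habituation probably explains why early trials hurt more and have larger responses, which feeds the leakage. Replace the median split with a regression of continuous ratings on the sine and cosine of phase, plus block and trial position, and permute within participants.

If the effect survives, express it in rating points and check that the less sensitive phase predicts lower pain in held-out trials. If it disappears, a small effect remains possible, because 80 trials per person gives limited power.

Either way, the next experiment is a preregistered replication with perhaps 200 to 300 trials across sessions, no warning cue, widely varied intervals, a moving stimulation spot and EMG. Sort by phase offline, using only prestimulus data, which is all a real-time system would have.

Tell your PI that the reanalysis should take about a week. A surviving effect makes strong pilot data. Otherwise, make establishing it the first aim, with other aims that stand without it.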